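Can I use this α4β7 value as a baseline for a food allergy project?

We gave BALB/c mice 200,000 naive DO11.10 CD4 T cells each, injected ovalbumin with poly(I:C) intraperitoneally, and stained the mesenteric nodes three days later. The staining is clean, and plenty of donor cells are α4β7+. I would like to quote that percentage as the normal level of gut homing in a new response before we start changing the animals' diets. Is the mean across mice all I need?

Best answer: What stands out is 200,000 donor cells combined with a day 3 harvest. You might expect crowded precursors to compete for priming and express less α4β7. With OT-II cells under your regimen, however, transferring 50,000–200,000 raises the early α4β7+ fraction above what 5,000 would give. That excess is gone by day 5, and neither CXCR5+ frequency nor relative egress shifts detectably.

The evidence covers just that receptor and regimen, so test DO11.10 yourself. Give separate groups 5,000, 50,000 and 200,000 cells, immunize them identically, and take mesenteric nodes on days 3 and 5. Don't substitute early bleeds, because the smallest transfer will probably leave too few circulating cells to phenotype.

For each day, subtract the 5,000-cell percentage from each larger dose's percentage and calculate a confidence interval. A positive gap that later closes means your baseline is inflated. Checking only day 5 would falsely reassure you.

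Then adopt the lowest dose that yields enough events. If you need 200,000, keep a low-dose node control and label the early value dose-dependent.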